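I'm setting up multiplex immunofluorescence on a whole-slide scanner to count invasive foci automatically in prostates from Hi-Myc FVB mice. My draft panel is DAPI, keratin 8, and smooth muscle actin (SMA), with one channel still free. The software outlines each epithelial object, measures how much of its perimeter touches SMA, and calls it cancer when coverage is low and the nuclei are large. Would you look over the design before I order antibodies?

Put keratin 5 or p63 in the free channel, and make the carcinoma call depend on both infiltration and a complete absence of basal cells. Your present rule can capture cribriform in situ lesions, whose muscle often vanishes while some basal cells survive. Keratin 8 labels them just as it labels cancer.

Set the basal detection threshold using benign glands on each slide. Let low SMA coverage nominate objects, then detect individual basal cells along their edges, since averaging intensity would hide a few flattened survivors.

Remove the nuclear size filter. Early invasive cells budding from cribriform glands are less atypical than ordinary intraepithelial neoplasia, so it could discard them.

Have someone review the candidates beside an adjacent H&E. Confined objects with basal cells stay in situ. Export small stromal buds as apparent microinvasion, with their basal status. Export glands infiltrating stroma or fat separately as unequivocal carcinoma once a second level confirms that no basal cells remain.

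There are no validated size cutoffs. Run trial slides with the basal channel on and off to gauge overcalling, then lock the settings.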